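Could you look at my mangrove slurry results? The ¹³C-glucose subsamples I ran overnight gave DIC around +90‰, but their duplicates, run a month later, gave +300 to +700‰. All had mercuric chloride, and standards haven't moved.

Your stored duplicates almost certainly kept metabolising glucose. Even a heavy dose of mercuric chloride can fail, possibly because sulfide and organic matter tie it up, and fermentation alone releases plenty of labelled CO₂. Steady standards argue against the instrument, and leakage couldn't produce hundreds of per mil. The wide spread fits a kill that failed to different degrees.

I would discard the month-old values and treat +90‰ as an upper limit, since those vials also had a night to react. There is no reliable way to correct backwards.

To confirm it, poison fresh slurry, add the glucose afterwards, and measure replicates immediately, the next morning and after a month. A rise shows that the preservative failed, and the overnight value indicates how far to trust your first set. Store filtered splits alongside to test the fix at the same time.

For the repeat, centrifuge briefly at each time point, pass the supernatant through a 0.2 µm filter into poisoned, gastight vials without headspace, refrigerate and run promptly. Record filtration as the stop time, and have prefilters handy because this mud clogs quickly.

Also freeze 2 ml unpoisoned at every time point, including zero, and measure the remaining labelled glucose. If uniformly labelled, each micromole lost can yield at most 6 µmol of excess ¹³C in DIC. Reject and report vials exceeding that beyond measurement error. Small failures can still pass, because some carbon enters biomass and fermentation products.

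If filtering is impractical, acidify below pH 2 in sealed vials and analyse the headspace, checking first for carbonate, which dilutes the label and builds pressure. Use a fume hood for the H₂S.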